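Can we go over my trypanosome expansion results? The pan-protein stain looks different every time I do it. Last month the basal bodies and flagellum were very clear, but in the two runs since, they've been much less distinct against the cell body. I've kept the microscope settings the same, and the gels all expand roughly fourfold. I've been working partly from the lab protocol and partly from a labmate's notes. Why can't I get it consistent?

My best bet is that the two sets of instructions differ somewhere that matters. Consistent expansion doesn't guarantee consistent protein retention or labelling. I'd check these in order.

First, compare the cell preparation. Stronger fixation, longer anchoring or milder denaturation can retain more cytoplasmic protein, which masks the basal bodies and flagellum. Skipping a detergent extraction does the same. Reconstruct what you did last month, and check the actual denaturation temperature.

Second, the NHS ester may have hydrolysed, especially if you keep reopening one tube. Make single-use aliquots in anhydrous DMSO, store them dry at −20 °C and dilute just before use.

Third, check the fluorophore and buffer, since different dyes highlight different structures and pH changes labelling. See whether either protocol dilutes the ester in BSA, perhaps with the secondary antibodies. In Plasmodium, this shifts DyLight 488 NHS ester contrast from dense structures towards membranes, though trypanosomes may differ. Try 10 µg/mL in PBS for 90 minutes, with no Tris, glycine or BSA, then wash thoroughly.

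Your raw images are the quickest guide. A brighter cell body suggests preparation, while a dimmer cell overall suggests dye or buffer. To confirm, stain halves of a recent gel with old and fresh ester in plain PBS, alongside any spare from the good run. If only last month's gel looks right, the problem precedes staining.

Then write down one protocol and stick to it. If contrast remains poor, add anti-tubulin, or use detergent-extracted cytoskeletons if you don't need membranes or soluble proteins.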